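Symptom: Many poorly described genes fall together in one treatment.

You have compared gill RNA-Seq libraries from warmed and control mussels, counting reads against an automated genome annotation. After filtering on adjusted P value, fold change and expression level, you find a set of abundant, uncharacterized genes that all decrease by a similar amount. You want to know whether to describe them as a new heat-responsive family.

Possible cause: These may be ribosomal DNA segments annotated as genes, a known feature of soybean Wm82.a2. Unequal residual rRNA can move them all one way, strongly enough to pass ordinary filters.

Action: Align their transcripts, and the rest of the annotation, to nuclear and mitochondrial rRNAs. Flag matches of about 90% identity over 100 bases, inspecting borderline cases because this cutoff is untested. Exclude flagged models, then normalize and test again. Give the increased and decreased totals both with and without them before proposing a family. If nothing matches, look for another explanation.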